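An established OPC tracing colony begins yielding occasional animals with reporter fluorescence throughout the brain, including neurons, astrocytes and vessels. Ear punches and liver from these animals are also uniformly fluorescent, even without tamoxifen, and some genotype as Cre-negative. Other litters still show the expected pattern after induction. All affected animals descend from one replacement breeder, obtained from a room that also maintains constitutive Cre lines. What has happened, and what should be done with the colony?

The reporter's stop cassette has almost certainly been deleted in the germline, probably through exposure to a constitutive Cre in the replacement breeder or its ancestors. The recombined allele is now inherited permanently switched on, which explains fluorescence in every tissue without tamoxifen or Cre.

Retire that breeder and stop breeding from its descendants. Screen ear punches for fluorescence, and confirm with a PCR that distinguishes intact from deleted stop cassettes, since routine reporter genotyping often cannot. Also test the breeder and its offspring with assays specific to your driver and the other room's Cre lines. Generic Cre primers won't tell you whether a stray Cre is still segregating.

Rebuild from unrelated, verified stock or fresh repository animals. If the branch is irreplaceable, keep only nonfluorescent mice with an intact reporter and the correct driver, and check their first litters uninduced. Exclude globally fluorescent animals from tracing data and review experiments on their siblings. Unrelated litters with the expected pattern remain usable.

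From now on, check every ear punch for fluorescence before digesting it, especially from incoming breeders. Uniform brightness is the warning sign, whereas scattered cells can reflect ordinary CreER leak.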